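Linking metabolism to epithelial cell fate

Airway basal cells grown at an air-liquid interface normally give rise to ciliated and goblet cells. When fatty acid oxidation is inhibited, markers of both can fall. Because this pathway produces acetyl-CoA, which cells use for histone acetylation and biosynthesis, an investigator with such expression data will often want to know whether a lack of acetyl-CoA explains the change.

Adding acetate or citrate seems a direct test, yet either can block differentiation at 5 mM, even after pH adjustment. A rescue can therefore fail while delivering acetyl-CoA. Feedback is a possible cause, since malonyl-CoA made from acetyl-CoA inhibits CPT1. Evidence for the suppression is limited, and rescue remains useful wherever the supplement is harmless and reaches the relevant pool.

1. Run vehicle (V), inhibitor (I), supplement (S), and both (B) together in at least three independent cultures. Match pH and sodium, and collect a day 0 sample to establish normal induction.

2. Read the supplement-only result first. With mean log expression, the fraction rescued is (B − I)/(V − I), and its approximate ceiling is (S − I)/(V − I). Report the rescue as uninformative when that ceiling approaches zero.

3. Titrate a suppressive supplement down and repeat at a dose that spares differentiation. Only then measure acetyl-CoA. A suitable dose may not exist.

4. Leave oxidation intact and restrict cytosolic acetyl-CoA from the onset of differentiation. Separately inhibit the citrate carrier SLC25A1 with 2 mM benzenetricarboxylate and ATP citrate lyase with 60 µM SB204990. These starting doses are unvalidated. Score mature cells around day 10.

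5. Confirm depletion, for example through histone acetylation, because ACSS2 can compensate using acetate. Blocking this supply can reduce ciliation, but laboratories obtain mixed results, so check your own system. Before accepting a null, try knocking down either target or inhibiting the lyase with BMS-303141.

6. Interpret impaired differentiation in healthy cells as consistent with a cytosolic shortage, and normal differentiation despite depletion as evidence against one. Neither tests the mitochondrial pool.

7. If the defect is not reproduced, examine other outputs. Blocking oxidation can lower protein glycosylation without lowering ATP. N-acetylglucosamine can restore glycosylation in differentiated cultures, but has not been shown to restore differentiation.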